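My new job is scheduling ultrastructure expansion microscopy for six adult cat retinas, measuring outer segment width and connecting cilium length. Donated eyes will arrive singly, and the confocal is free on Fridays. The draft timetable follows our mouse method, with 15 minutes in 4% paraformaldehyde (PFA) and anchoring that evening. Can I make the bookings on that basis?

Every slot depends on a preservation time chosen for another animal. Such times needn't transfer, and if one is too short, weak structures deform during processing even as strong ones hold.

Dog outer segments swell unevenly after this fixation, probably through inadequate stabilisation of their membranes, while cilia stay normal. Cats may behave likewise, in which case I'd spend six donations measuring artificial widths.

For dog eyecups, 3 hours in 4% PFA followed by 24 hours in 2% gives better outer segments with no detectable cost to expansion or ciliary protein localization. I'll try both schedules on matched tissue from the first cat, comparing rhodopsin and cone arrestin staining with unexpanded sections and confirming roughly fourfold expansion. Until that settles the method, I'll book only the pilot and allow 27 hours for fixation in every provisional timetable.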